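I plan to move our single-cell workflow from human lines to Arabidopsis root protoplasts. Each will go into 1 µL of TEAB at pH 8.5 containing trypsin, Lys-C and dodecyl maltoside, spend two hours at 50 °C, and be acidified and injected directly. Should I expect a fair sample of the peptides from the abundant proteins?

Your protocol leaves one reactive side chain to end up in whatever state it happens to reach. A search finds only the masses it has been told about, so molecules that remain joined or react further can be present and still go unnamed.

Here that side chain is cysteine. Human cells digested this way can yield almost no cysteine peptides, probably because disulfides persist or thiols oxidize. I would suspect the same gap in protoplasts, with small cysteine-rich proteins looking scarce or absent.

In human cells, putting dithiothreitol (DTT) in the mix and skipping only alkylation can give nearly a fifth more precursors. The final acid probably keeps the thiols free. Results differ among laboratories, however, and plants are an extrapolation, so test it.

On one plate, give size-matched protoplasts fresh mix with 0, 0.5, 1 or 2 mM DTT. After digestion, promptly add 3 µL of 0.5% TFA to reach about pH 2, keep the plate cold, and inject in random order. Search with fixed carbamidomethylation and match-between-runs both off. If my suspicion is right, cysteine precursors should rise. Take the lowest dose at which they level off without reducing total identifications or increasing missed cleavages.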